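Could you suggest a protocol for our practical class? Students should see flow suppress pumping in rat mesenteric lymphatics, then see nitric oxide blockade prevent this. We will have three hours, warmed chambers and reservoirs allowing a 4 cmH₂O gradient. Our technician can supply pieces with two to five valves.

You would be applying one driving force to specimens that differ, and those it fails to push past threshold will seem unable to respond. Biochemists meet this when a spin that pellets one form of the enzyme CaMKII misses another's probably smaller clusters. Your longer pieces resist flow more and probably get inadequate shear, so students would think them insensitive or damaged.

Ask for two-valve pieces. Most respond in ordinary albumin saline, whereas those with three or four valves rarely do at your gradient. Test inlet/outlet pressures of 3/3, 4/2 and 5/1 cmH₂O, then repeat after 20–30 minutes in 100 µM L-NAME. Longer pieces usually respond with 1 mM luminal L-arginine, but it often defeats that blocker, so keep blockade to separate, unsupplemented vessels.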